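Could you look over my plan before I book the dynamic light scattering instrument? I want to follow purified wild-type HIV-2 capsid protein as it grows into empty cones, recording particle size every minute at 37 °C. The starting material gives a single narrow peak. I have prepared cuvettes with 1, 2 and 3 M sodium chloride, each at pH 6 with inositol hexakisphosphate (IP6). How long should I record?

Every cuvette relies on chloride, in which HIV-2 capsid protein tends to stay unassembled, even at 3 M with IP6. Longer recordings are unlikely to help. Switch the salt to 1 M potassium glutamate, with 1 mM IP6 and 50 mM potassium HEPES. Move to pH 7.0 for cones and tubes, because the acidity that suits HIV-1 cones makes mainly spheres here. Add protein last, to 200 µM, and record immediately, as growth begins in seconds to minutes. Experience varies between laboratories, so keep one chloride cuvette for comparison and verify shapes on stained grids.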